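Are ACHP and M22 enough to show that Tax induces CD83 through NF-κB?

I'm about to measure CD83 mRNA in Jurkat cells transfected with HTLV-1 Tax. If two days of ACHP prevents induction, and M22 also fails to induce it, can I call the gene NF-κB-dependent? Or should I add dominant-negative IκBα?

Even all three together fall short, because each leaves less Tax protein. NF-κB stabilizes Tax in Jurkat cells, and normal Tax mRNA won't reveal the loss.

Experience varies by lab, so blot Tax from your CD83 harvests. If it is clear and steady despite confirmed blockade, interpret normally. If it drops, I'd try this, though it isn't a validated fix: titrate wild-type plasmid down in untreated cells, keeping total DNA constant and the Tax-positive fraction similar. Argue for an additional NF-κB role only if blocked cells show much weaker induction at the same Tax protein level.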